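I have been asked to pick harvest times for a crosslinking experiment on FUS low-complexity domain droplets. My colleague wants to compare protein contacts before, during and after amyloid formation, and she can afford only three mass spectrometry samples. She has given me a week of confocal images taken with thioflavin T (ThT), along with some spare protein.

First I need a whole-sample ThT curve, running from mixing to plateau. After subtracting the blank, I will find when the signal has made half its total climb. That half-time sets her middle harvest, with the others on the initial baseline and the plateau. I cannot schedule from her images, since droplets may look just as round and bright after fibrils have formed. If I waited for brightening, her "before" sample might already contain amyloid. I will check by electron microscopy that unbranched fibrils appear between the first and last harvests, whatever the confocal shows.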